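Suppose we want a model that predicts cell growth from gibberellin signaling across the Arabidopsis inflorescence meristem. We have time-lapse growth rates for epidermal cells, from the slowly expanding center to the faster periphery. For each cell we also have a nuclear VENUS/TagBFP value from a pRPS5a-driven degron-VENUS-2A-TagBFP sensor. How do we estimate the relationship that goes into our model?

Most people would regress growth on three minus the ratio. But this reporter's ratio falls centrally even without a degron, so the slowest cells receive inflated signaling scores, distorting the slope. First map a nondegradable line under identical conditions. Scale each control meristem to its peripheral median and average matching positions, giving B(x). Then fit growth against C − R/B(x), where R is the sensor ratio and C is a constant exceeding all ratios. This correction assumes a shared multiplicative bias and remains unvalidated, so present the baseline and both fits.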